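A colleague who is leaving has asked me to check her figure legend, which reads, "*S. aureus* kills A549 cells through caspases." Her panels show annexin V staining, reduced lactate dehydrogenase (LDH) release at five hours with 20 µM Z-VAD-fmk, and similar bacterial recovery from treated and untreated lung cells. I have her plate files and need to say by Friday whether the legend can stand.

My difficulty is that her wells contain two organisms with cysteine proteases. Staphopain A from *S. aureus* is sensitive to Z-VAD-fmk, promotes annexin-positive epithelial death, and is dispensable for early bacterial growth. Inhibiting it could produce all three panels. That sensitivity comes from purified enzyme, so I can't say how much it matters in her cells.

I'll propose verifying secretion by her strain and running a fluorogenic enzyme assay across 20 µM, with vehicle, enzyme-free and E-64 controls. Above all, we should treat wild-type, staphopain A-deficient and complemented infections in parallel. I'd score protection as 1 − (treated LDH / vehicle LDH), with matched uninfected backgrounds removed. Five hours will probably be too early for mutant lysis, so I'd keep sampling until it appears.

Rescue in mutant infections would reveal another target. No rescue would leave both direct inhibition and downstream caspases open, so we also need caspase knockouts and imaging of activation before rupture.

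Friday's legend should report reduced LDH release and name both possible drug targets.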